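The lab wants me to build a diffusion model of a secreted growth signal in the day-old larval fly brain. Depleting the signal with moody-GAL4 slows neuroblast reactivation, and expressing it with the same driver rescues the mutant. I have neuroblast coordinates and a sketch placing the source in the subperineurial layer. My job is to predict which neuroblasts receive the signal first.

Every distance in my model depends on where I put the source, so I must settle that before fitting anything. The sketch assumes that moody-GAL4 acts only at the surface. In brains this young, it also appears to reach nearly half of the glia bordering the neuropil. An internal source could change the predicted order considerably.

The rescue does not decide the matter, because a secreted protein can work when supplied by the wrong cells. The expression pattern itself has little independent confirmation, so I will check it here.

I need whole hemispheres carrying the driver and a nuclear reporter, stained for Repo and matched for age, diet and temperature. I will identify subtypes by location and shape before viewing the reporter, then divide labeled nuclei by total nuclei within each subtype.

If both populations are substantially labeled, I will model surface, neuropil and combined sources, and flag predictions that differ. Labeling only gives me candidates, so choosing among those models must wait for knockdowns with verified drivers that separate the populations.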